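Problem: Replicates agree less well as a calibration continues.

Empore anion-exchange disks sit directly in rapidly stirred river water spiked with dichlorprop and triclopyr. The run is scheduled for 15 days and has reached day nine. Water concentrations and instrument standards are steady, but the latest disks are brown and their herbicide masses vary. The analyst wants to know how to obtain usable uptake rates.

Inspect the disks for physical damage first. After around seven days uncovered in fast water, they can deteriorate until even handling is difficult, and extra cleanup will not rescue them. Evidence for that timing is slim, so confirm it with spares.

Repeat the calibration under 0.2 µm polyethersulfone membranes, saving uncovered disks for screens lasting one to four days. Calculate each rate as the mass-versus-time slope divided by mean water concentration, using points up to half of equilibrium. Covered disks can reach that point by day six.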